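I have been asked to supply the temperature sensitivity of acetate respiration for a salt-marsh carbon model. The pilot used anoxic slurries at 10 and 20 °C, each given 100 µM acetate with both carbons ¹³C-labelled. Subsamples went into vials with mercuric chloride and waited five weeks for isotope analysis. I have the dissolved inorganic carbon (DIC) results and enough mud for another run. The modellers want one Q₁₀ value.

Q₁₀ here is the warm rate divided by the cool rate, so I need two trustworthy slopes. Those five weeks bother me. Even heavy mercury dosing may leave cells respiring leftover acetate. Inflated early vials would flatten a slope and inflated late ones would steepen it, so my ratio could err either way.

I need an independent record of acetate loss, which the pilot lacks. I will rerun it, freezing 2 ml unpoisoned at −20 °C whenever I fix a 3 ml vial, including at zero. Mass spectrometry of the frozen portions will give labelled acetate initially (S₀) and at each time (Sₜ).

Each vial's excess ¹³C is DIC concentration times its ¹³C atom fraction above natural abundance. With two labelled carbons, that cannot exceed 2 × (S₀ − Sₜ). I will exclude and report vials that overshoot beyond combined measurement error.

Then I can fit both slopes, correct for withdrawals, headspace, dilution and native acetate, and take the ratio. Small failures could still pass, and I will tell the modellers so.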